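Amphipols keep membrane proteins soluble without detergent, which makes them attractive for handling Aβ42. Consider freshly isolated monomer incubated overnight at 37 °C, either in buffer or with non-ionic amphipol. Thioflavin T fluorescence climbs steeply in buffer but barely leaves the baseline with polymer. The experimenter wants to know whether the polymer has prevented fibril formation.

Before claiming inhibition, image both samples at the same time point by negative-stain electron microscopy, comparing several fields. Monomer incubated with this polymer can form abundant fibrils that barely light up, possibly because polymer coats them and excludes the dye. Yet the same polymer keeps oligomers already formed in detergent free of fibrils, and fluorescence hardly distinguishes these opposite outcomes. If fibrils are plentiful, the dye is under-reporting. If they are absent, suppression is supported. The evidence covers few conditions, so check your own mixture and, until then, report only reduced fluorescence.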